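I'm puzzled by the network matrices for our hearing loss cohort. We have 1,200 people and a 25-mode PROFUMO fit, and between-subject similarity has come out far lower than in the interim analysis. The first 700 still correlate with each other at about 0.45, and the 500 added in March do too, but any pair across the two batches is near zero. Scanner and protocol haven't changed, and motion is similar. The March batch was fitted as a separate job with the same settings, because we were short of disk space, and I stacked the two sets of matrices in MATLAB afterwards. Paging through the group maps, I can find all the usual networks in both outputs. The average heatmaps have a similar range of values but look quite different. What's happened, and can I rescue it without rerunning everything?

Almost certainly the modes are in different orders. Separate PROFUMO fits number them arbitrarily, so your stacked matrices compare different edges.

You can probably rescue this. Correlate the two sets of group maps to get a 25 by 25 matrix C, then pair them with matchpairs(1-abs(C),1). Reorder both rows and columns of each March matrix, flipping the signs of both for any inverted mode. Similarity across batches should rise towards 0.45.

Inspect each pair, especially below about 0.8, because networks can split differently. Keep only good matches, and include batch as a covariate, checking that it isn't confounded with hearing loss.

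If many match poorly, refit just the March batch initialised from the first group maps, or run dual regression on everyone with one set of maps.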